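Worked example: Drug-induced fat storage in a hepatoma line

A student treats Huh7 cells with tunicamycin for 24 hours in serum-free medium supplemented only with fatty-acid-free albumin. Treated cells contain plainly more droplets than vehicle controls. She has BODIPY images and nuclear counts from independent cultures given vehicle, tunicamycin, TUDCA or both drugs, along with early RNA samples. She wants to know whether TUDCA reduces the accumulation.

She should compare lipid per cell between tunicamycin alone and tunicamycin with TUDCA. Such a comparison can mislead when cells also receive abundant palmitate, which builds lipid without the stressor and can conceal chaperone rescue. Her medium supplies no fatty acids, so vehicle is already the matched baseline and a palmitate series is unnecessary.

The fraction rescued is (tunicamycin − both drugs)/(tunicamycin − vehicle). She calculates it for each culture, checking nuclear counts and the TUDCA-only wells. Reproducible rescue, together with lower CHOP and spliced XBP1, would support an ER stress contribution.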